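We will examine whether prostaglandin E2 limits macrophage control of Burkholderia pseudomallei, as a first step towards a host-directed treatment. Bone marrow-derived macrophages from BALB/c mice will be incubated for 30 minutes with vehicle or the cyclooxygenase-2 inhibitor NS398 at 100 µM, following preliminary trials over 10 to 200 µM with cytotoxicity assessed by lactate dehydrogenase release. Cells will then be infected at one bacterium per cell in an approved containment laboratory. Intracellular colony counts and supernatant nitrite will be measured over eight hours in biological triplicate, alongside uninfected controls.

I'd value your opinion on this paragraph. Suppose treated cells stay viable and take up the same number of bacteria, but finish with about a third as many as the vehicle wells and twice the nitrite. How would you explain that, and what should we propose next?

Equal uptake and preserved viability remove the simplest explanations for fewer colonies, so your result would point to better control after entry. The nitrite fits a coherent mechanism. Infection induces cyclooxygenase-2, and the resulting PGE2 signals through EP2 and EP4 to dampen macrophage activation and can favour arginase, which competes with nitric oxide synthase for arginine. Removing that brake could increase nitric oxide and restrict the bacteria.

The main uncertainty is the dose. NS398 usually suppresses cellular PGE2 at low micromolar concentrations or below, so 100 µM leaves room for other actions, which lactate dehydrogenase release would not detect. To overturn your explanation, however, those actions would have to supply most of the threefold reduction while also raising nitrite. General metabolic stress or suppression of NF-κB would tend to lower nitrite, and direct antibacterial activity would not readily double it. An off-target contribution is credible, but it is a less economical explanation than the inhibition you know this dose will produce.

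The extra nitrite could also accompany bacterial control without causing it, since reactive oxygen species and other defences contribute. That affects the downstream mechanism more than your central hypothesis.

I would explain the result as most likely reflecting relief of PGE2-mediated suppression, and describe it as supporting that hypothesis pending a rescue experiment. Propose measuring PGE2 and adding it back to NS398-treated cells at the concentrations found in infected vehicle wells, which should restore bacterial counts and lower nitrite. Check that protection tracks PGE2 suppression at lower doses, reproduce it with an unrelated inhibitor or cyclooxygenase-2 knockdown, and test NS398 against bacteria without cells. An inducible nitric oxide synthase inhibitor would then show whether nitric oxide is required. If these agree, confirmation in human macrophages and a mouse treatment study alongside standard antibiotics would be justified.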